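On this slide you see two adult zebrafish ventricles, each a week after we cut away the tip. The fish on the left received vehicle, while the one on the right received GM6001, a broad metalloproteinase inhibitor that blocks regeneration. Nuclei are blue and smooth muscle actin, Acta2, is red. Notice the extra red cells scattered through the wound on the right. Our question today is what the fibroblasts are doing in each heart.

The usual approach borrows from mammals and reads red cells as activated fibroblasts, which misleads you about both pictures. On the left, fibroblasts do activate. They induce postnb and fn1a/b, but their acta2 does not detectably climb. On the right, you have extra red cells, yet such cells fail to light up with a col1a2 fibroblast reporter. Might they be endocardial? Possibly, but that is unproven. Calling them "myofibroblast-like" just smuggles the assumption back in.

So give fibroblasts their own colour with a col1a2 or tcf21 reporter, and mark endothelium with fli1a. Examine uninjured hearts and both groups on days three and seven. Leave out vessel-associated cells, classify around 650 cells per heart, and ask what fraction of the red ones carry the reporter. You should anticipate hardly any. Then judge activation by how many fibroblasts there are and how much postnb and fn1a/b they express.

Our evidence is narrow, with one inhibitor and one reporter in the first week, so verify missing overlap by lineage tracing.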